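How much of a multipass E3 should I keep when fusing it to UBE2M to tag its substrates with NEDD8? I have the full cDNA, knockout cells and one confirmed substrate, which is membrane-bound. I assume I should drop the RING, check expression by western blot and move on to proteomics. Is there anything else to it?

Expression won't tell you whether it works. Membrane-spanning fusions can be nearly inactive, while short cytosolic ones can tag membrane-bound targets. Alongside your design, clone a minimal cytosolic substrate- or ubiquitin-binding domain and a version extending through the next binding region, both RING-free. Express each with tagged NEDD8 in your knockouts. Proceed only with those that boost overall conjugation and modify your confirmed substrate relative to unfused E3, however artificial they look. This advice rests on one ligase, so let that pilot pick your construct.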